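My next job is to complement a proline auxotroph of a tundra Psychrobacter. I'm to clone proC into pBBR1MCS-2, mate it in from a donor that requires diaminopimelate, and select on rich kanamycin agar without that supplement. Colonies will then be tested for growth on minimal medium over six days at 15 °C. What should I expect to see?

Donor overgrowth is the familiar nuisance, but this donor can't grow without its supplement.

What I am taking on trust is the words "broad host range". They describe a record in other organisms. Any plasmid needs its host's help to multiply, and where that help is missing, it gets left behind as the cells divide, however many copies went in.

So I can picture two outcomes. If my strain supports the pBBR1 replicon, I should get colonies that grow without proline. If it doesn't, I'll have bare selection plates, and will be tempted to blame the mating or the insert without ever having tested proC.

The second outcome is a real possibility in Psychrobacter. pBBR1MCS-2 won't establish in some strains, and since adding a native replication region can put that right, replication is probably what fails. Yet another laboratory's strain can be complemented with the plain vector, so I can't call it in advance.

I'll make a native-replicon shuttle my default, and request pPS-BR. Before any cloning, I'll mate it and pBBR1MCS-2 separately into the auxotroph, both empty, and compare transconjugants per recipient. I'll purify colonies, look for intact plasmid, and score resistance after six days of unselected growth with proline. Then proC goes into a vector that passes.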